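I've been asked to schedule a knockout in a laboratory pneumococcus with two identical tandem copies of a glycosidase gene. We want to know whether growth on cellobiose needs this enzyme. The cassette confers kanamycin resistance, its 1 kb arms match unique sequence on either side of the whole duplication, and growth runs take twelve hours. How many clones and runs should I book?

Repeated genes make me pause over clone numbers. When a construct can land in either copy, nearly all the recovered mutants may be of one kind, for reasons unknown. Their unchanged growth can then suggest redundancy while the important copy goes untested.

But that needs alternative landing sites, and these arms define just one. The intended double crossover removes both copies together, so every correct transformant has the same deletion. I have no recovery ratio to estimate and no rare class to hunt for.

I'll keep three independent clones, verify the replacement by routine PCR, and book three runs on separate days, with the parent and a glucose control in each.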